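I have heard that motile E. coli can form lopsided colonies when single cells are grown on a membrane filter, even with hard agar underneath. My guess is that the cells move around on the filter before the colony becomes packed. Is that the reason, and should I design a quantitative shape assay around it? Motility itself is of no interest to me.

That is probably the reason. Early movement on the filter has been reported, although the filament might also act through adhesion or structure. The dependence on flagella is established in one K-12 strain at least: it grows asymmetrically over 1.5% agar, and its ΔfliC derivative grows symmetrically. The deletion works whichever explanation holds.

Inspect about 20 of your own colonies at 24 hours and at assay age. Unless they are already round and consistent, try a matched ΔfliC strain, and use it as the background throughout if it improves both roundness and consistency.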